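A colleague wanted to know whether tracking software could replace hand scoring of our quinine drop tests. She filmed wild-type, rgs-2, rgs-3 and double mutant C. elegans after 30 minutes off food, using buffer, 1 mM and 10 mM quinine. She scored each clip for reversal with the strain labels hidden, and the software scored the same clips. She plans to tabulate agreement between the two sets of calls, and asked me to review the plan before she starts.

Go ahead with the agreement analysis on the clips already in hand. One waiting time is enough for this question.

The wait becomes a problem when the aim is to say whether an RGS mutation raises or lowers avoidance. These mutants pass from looking defective to looking hypersensitive as time off food increases, at around 30 minutes for the singles and 45 to 60 for the double. Even a matched single time can then give the wrong direction, so every genotype needs a series lasting at least an hour, with wild type at each point.

Here, however, the person and the software judged the same clips. Each pair of calls concerns one animal at one moment. Whatever hunger did to that animal's response, it did for both scorers, so it cannot create a difference between them. The usual procedure applies.

1. Confirm that both scorers used the same rule, namely reversal within four seconds of a forward-moving animal contacting the drop.
2. Pair the calls by clip. Count the clips where both called a reversal, neither did, only the person did, and only the software did. List tracking failures separately.
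3. Divide the number of matching calls by the number of pairs, and give a confidence interval. Also report agreement separately for hand-scored reversals and non-reversals, because a common outcome can hide errors on a rare one.
4. Break the disagreements down by strain and dose, in case the software struggles with a particular way of moving.
5. Watch the disputed clips. If this leads to changes in the software settings, check the new settings on clips that were not used for tuning.

If agreement meets the standard the lab expects of two trained people, adopt the software for these recording conditions. Her plan is sound, and she does not need to film additional waiting times.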